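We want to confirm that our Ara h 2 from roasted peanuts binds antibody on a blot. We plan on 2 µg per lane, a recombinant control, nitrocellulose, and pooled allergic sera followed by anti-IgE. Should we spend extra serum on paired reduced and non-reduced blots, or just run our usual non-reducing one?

A recombinant control beside a natural sample does raise the question of whether the detector sees both. Narrow assays lose track of variants, as when a test for a plant phenolic misses everything the cells have linked to sugar. Likewise, monoclonal 1C4 can miss non-reduced Ara h 2 from roasted peanuts while detecting the recombinant.

But that failure requires a detector that depends on one feature, and yours doesn't. Pooled IgE recognises multiple epitopes, and it detects the natural protein without reduction.

Run the single non-reducing blot. Use the sera at 1:10, follow with anti-IgE, and look for the two isoforms near 16–18 kDa.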